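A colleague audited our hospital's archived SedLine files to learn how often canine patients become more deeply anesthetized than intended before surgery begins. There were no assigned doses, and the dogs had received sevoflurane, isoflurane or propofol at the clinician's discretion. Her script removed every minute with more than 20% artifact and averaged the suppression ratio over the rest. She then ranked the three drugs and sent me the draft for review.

Restore the deleted minutes and examine their waveforms alongside suppression ratio and muscle activity. SedLine sometimes flags heavy suppression in motionless dogs, so the script may have erased the very episodes being audited. Count nearly flat stretches with quiet muscles and sound electrode contact as probable suppression, then compare rankings with and without them.

Check low-artifact minutes as well, since these can also be heavily suppressed. Losses may be unequal, because artifact at peak suppression can exceed awake levels with sevoflurane while falling below them with the other two drugs. That pattern is tentative and unexplained, so tabulate losses by drug.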